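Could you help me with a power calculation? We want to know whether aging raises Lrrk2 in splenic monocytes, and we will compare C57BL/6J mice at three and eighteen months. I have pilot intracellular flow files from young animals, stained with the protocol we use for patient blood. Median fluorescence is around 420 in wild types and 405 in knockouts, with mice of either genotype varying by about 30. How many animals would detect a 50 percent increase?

Readings like these arise when background swamps a scarce protein, and cultured mouse macrophages have only about a fifth of human LRRK2 levels. Your pilot resolves no specific signal to base a calculation on, and switching clones may not help. Repeat it with BAC transgenics overexpressing normal mouse Lrrk2 (JAX 012466), whose macrophages approach human levels, alongside knockouts. Evidence is limited, so confirm separation, then size the cohort using transgenic minus knockout medians. That tests aging under overexpression. If your question requires native levels, immunoblot sorted monocytes instead.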